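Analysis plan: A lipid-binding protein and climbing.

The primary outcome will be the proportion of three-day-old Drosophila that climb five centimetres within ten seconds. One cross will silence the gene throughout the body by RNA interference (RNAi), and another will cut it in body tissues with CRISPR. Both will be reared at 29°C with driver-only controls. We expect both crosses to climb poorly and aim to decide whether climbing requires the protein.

The deciding comparison will be between controls and two independent, sequenced nulls, which inherit a disabled gene, reared alongside the crosses at 29°C. Matching crosses are insufficient, because strong RNAi and body-tissue CRISPR against fly pkm both leave adults mired in food while its nulls stay mobile. Our gene may or may not follow that pattern.

If the nulls climb normally, we will test each reagent in them against reagent-free null siblings and classify any persisting defect as an artifact. We will declare a requirement only if the nulls climb poorly, and will then attempt rescue.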